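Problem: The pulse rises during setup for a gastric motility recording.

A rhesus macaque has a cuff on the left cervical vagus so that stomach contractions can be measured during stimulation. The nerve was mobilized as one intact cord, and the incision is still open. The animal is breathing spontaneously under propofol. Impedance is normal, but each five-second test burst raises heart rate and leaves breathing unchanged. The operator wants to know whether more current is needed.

Check what the cuff encloses before adding current. The rhesus sympathetic trunk can adjoin or fuse with the vagus, and limited evidence links its capture to tachycardia. Impedance cannot reveal this.

Under magnification, follow the trunk throughout the exposure and free it, opening shared epineurium if necessary without injuring fascicles. Reseat the cuff with the trunk outside.

Retest at 30 Hz using 30-second trains, because respiratory slowing takes about 15 seconds to begin. Confirm that the tachycardia has gone and that breathing repeatedly slows by more than 20%. Heart rate should fall only slightly.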